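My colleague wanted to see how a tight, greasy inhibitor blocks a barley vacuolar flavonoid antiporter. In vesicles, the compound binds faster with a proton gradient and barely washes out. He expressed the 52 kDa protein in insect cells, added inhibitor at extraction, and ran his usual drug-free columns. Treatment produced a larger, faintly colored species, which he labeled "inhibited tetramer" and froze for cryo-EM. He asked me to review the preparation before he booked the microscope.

The most valuable change is to add inhibitor to the purified protein. Resistance to washing in energized vesicles does not guarantee that a compound binds in lysate or stays through chromatography, so his grids may hold empty transporter. A gradient that accelerates binding may also be unnecessary for it. I recommend the following.

1. Incubate purified material with 100 µM inhibitor on ice for two hours, making sure that drug exceeds protein. A tight ligand may then survive one plain sizing run and concentration. For a weak, soluble ligand, try 1–10 mM for an hour on ice just before freezing, and leave it in.

2. Remove the word "tetramer" along with "inhibited." A drug can promote capture of a host complex even when the final pocket is empty, and the color hints at a host cofactor. Look for extra gel bands, and search mass spectrometry data against the insect proteome.

3. Consider keeping the large species if it is homogeneous, since a 52 kDa protein aligns poorly alone. If matched extractions confirm that it depends on early drug, dose at extraction to obtain the particle and again after purification to fill the site.

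4. Image samples with and without the second dose, comparing the pocket and the conformation. Begin the early-only model empty and in the resting state, and build inhibitor only into convincing density.

5. Test any partner by colocalization and co-immunoprecipitation before giving it biological meaning. Compare with partner-free structures, where available, to detect distortion.

The support for this approach is narrow, other laboratories have had mixed outcomes, and the concentrations are only starting points. His antiporter might retain the compound throughout. Step 4 will tell him, and he should drop the late dose only after confirming occupancy without it.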